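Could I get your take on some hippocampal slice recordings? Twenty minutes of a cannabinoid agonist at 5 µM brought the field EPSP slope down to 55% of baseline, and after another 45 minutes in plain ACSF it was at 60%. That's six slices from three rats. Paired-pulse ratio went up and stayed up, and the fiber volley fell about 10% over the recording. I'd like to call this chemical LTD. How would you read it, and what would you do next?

I'd call it persistent presynaptic depression for now. Lipophilic agonists such as WIN 55,212-2 wash out of slices poorly, so continued CB1 activation is my best bet, and it raises paired-pulse ratio just as presynaptic LTD would.

Repeat with an antagonist, such as 2 to 5 µM AM251, from the start of washout, and follow for at least an hour. Recovery of slope and paired-pulse ratio indicates lingering agonist. Persistence supports LTD, provided the same antagonist blocks the depression when applied beforehand.

The volley decline probably explains only part of the drop, but normalize slope to volley and interleave vehicle and antagonist-only slices. Aim for five or six rats, analyzed by animal. Rinse the lines with ethanol, then water, between slices, because cannabinoids stick to tubing.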